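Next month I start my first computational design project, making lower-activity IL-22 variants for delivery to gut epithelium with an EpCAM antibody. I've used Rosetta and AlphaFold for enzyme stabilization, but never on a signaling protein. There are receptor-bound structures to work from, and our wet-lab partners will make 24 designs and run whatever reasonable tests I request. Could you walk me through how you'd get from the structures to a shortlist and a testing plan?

I'd aim for a ladder of weakened variants, roughly 10- to 1,000-fold down, because you can't reliably predict how much activity EpCAM targeting will restore. IL-22 binds IL-22R1 first, then recruits the low-affinity IL-10R2. Weakening IL-22R1 binding is your best bet, because the antibody can replace that initial capture. IL-10R2 changes tend to lower maximal signaling while preserving cell binding, so another anchor may add little. That's only a prediction for IL-22, so test both classes.

Relax the complexes, run a Rosetta interface alanine scan, and cross-check published mutagenesis. Score substitutions on the free cytokine too, keeping those that cost binding but preserve stability. Spare the disulfides and glycosylation sites, and compare the IL-22BP structure, since that decoy overlaps the IL-22R1 site. Use AlphaFold to check fusion geometry, but don't rank affinities with it.

I'd pick 14 IL-22R1 variants, six IL-10R2 variants and two combinations, favoring single substitutions, plus wild type on targeted and isotype antibodies. Keep the format and linker constant.

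Request yield, SEC and melting temperature first. Next, titrate binding by flow on EpCAM-negative cells transfected with both receptor chains, subtracting receptor-negative background. Favor variants that bind far less than wild type but still signal at high doses. Low potency or weak binding to one isolated chain doesn't establish lost cell binding.

Then request pSTAT3 titrations (about 1 pM to 1 µM, 20 minutes) on HT-29 cells with and without EpCAM knockout. Excess parent antibody can substitute for the knockout. Rank by the targeting window and retained maximum response.

Take the best four into purified receptor and IL-22BP binding, gut organoids, and hepatocytes as an off-target check. Use primary hepatocytes, since HepG2 expresses EpCAM. If possible, hold back six designs for a second round.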